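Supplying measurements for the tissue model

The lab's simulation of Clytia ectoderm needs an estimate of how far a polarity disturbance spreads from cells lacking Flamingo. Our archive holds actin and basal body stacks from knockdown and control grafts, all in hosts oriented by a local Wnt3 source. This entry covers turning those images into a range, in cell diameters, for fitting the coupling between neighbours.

1. **Audit graft shape first, with basal bodies switched off.** Poorly integrated tissue can form an aboral pole and turn faraway cells even when Flamingo is intact. Fitting every graft would build that artefact into the coupling parameter.
2. **Require deep stacks of uncompressed embryos.** You need side views or a reconstructed actin surface, because a mound disappears in projection.
3. **Flag raised grafts, radial rosettes and smooth edges ringed by stretched donor and host cells.** Any one sign is enough. Calibrate against ungrafted ectoderm so that normal curvature and elongation pass.
4. **Fit only flush, unflagged specimens.** Examine the rest separately and give their share per treatment, as depletion could itself affect integration.
5. **Process matched controls identically.** They should differ only in the knockdown. Make more if the archive has few, because the artefact is sporadic.
6. **Log the distance to Wnt3.** Reversal can be masked near the source, so do not enter a negative there as a range of zero.
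7. **Convert centroid-to-basal-body offsets into angles with atan2(Δy, Δx).** Use the apical centroid, and expect normal cells to point orally. Class offsets below 1 µm as unpolarised, which matters because Flamingo-depleted cells often lack a direction.
8. **Keep the graft and its oral, lateral and aboral sectors apart.** Obtain circular means and spreads, and note how many cell rows differ from controls. Derive one range per embryo, since adjacent cells are not independent.
9. **Inspect the pattern before exporting.** Expect polarity to skirt the patch and reverse aborally, leaving the other sectors normal. A radial field continuous across the edge calls for another look at tissue shape. Both patterns contain reversed cells, so reversal cannot validate a specimen.
10. **Cross-check without surgery.** The expected pattern comes from sparse evidence. Deliver morpholino and tracer to a single blastomere around the 16-cell stage, and treat the range as provisional until the effect appears in flat clones.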